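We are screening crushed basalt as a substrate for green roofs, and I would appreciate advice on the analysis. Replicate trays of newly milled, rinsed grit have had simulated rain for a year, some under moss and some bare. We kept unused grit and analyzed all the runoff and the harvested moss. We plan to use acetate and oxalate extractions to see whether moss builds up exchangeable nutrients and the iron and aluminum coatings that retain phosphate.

The usual calculation is aged grit minus unused grit, but that background shrinks during exposure. Milling probably leaves easily dissolved surfaces that outlast rinsing and are then worn away by rain. Unused basalt may therefore yield more, giving a negative difference even while coatings grow.

Base your decision on moss trays minus bare trays, since both had a year of leaching. Extract all samples identically and calculate moles per tray as (extract molarity − blank molarity) × extract liters × dry grit mass per tray / dry subsample mass. Report the difference between group means, with its uncertainty, as the relative effect of moss on extractable pools.

Show unused and aged values together, describing their difference as a net change in extractability. Keep that apart from minimum element release, which is runoff export minus inputs plus moss uptake.

The milling explanation has not been directly tested, although an early solute pulse in your runoff would be consistent with it. Before claiming coatings, examine the grains and compare extract element ratios with the original minerals and glass. Without that support, leave coating formation unresolved.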